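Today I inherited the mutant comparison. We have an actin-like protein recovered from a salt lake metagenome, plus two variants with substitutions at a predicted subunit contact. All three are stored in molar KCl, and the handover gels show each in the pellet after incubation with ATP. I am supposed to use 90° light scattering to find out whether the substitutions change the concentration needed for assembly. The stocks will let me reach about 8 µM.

My biggest risk is calling a variant defective because I cannot see its polymer. A halophilic actin that sediments may give no scattering in ordinary buffer, even after hours. I therefore need to find out whether these proteins require a crowder before I spend them on titrations. PEG probably helps by drawing small filaments into bundles, although that mechanism is unproven.

1. I will look for tryptophan in each sequence and quantify by BCA if it is missing.
2. For a reference without PEG, I will incubate dilutions with 2.5 mM MgATP for three hours at 37 °C and spin for 30 minutes at about 436,000 × g. The x-intercept of pelleted against total protein gives Cc. The supernatant is less reliable because inactive protein accumulates there.
3. I will exchange the stocks into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.
4. The deciding step is to test 8 µM protein with 3 mM MgATP, both with and without 17.6% PEG 8000. I need matched ADP and protein-free tubes, a check for KCl crystals and a record of final salt. I will vary PEG until ATP stands out and ADP remains near background. If all three scatter well unaided, I will leave it out.
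5. Using identical conditions for all three, I will bracket each pelleting Cc, with several points beneath it. After three hours in tubes at 37 °C, I will read at 315 nm and revisit some samples to verify the plateau.
6. After subtracting blanks with matching PEG, I will fit I = b + m·max(0, C − Cc), where C is total protein, b is baseline and m is slope.

These starting conditions come from just one protein, so I will check that pelleting ranks the variants the same way and label both sets of values apparent. I will skip negative staining because the salt crystallizes. PEG bundles can be unusually stable, so I will make no claims about turnover in cells.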